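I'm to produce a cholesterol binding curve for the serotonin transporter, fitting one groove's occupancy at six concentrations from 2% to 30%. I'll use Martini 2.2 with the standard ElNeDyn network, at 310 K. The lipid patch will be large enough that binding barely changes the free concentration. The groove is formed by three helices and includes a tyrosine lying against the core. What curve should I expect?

Depletion at the lowest concentration is the obvious worry, but the large patch takes care of it.

What bothers me is that a fit assumes one unchanging site, and I'm fixing only that site's supports. When the unfixed portion can take up a second shape, a measurement blends the two, and the blend may still look perfectly smooth.

The network holds my backbone, but the tyrosine can rotate out into the bilayer and considerably change binding without troubling the RMSD. Each point would then be f·p_native + (1 − f)·p_flipped, with f the fraction of native frames. If the ring obstructs, I'd expect a depressed curve and an underestimated affinity, though new contacts could push it the other way.

Before the series, then, I'll spend a few microseconds comparing the orientations of the bulky groove residues with the mapped atomistic structure. Any that stay flipped, despite consistently facing inward in experimental structures and atomistic runs, get a harmonic restraint on an internal distance. I'll centre it on the reference, start with k ≈ RT/σ² from the atomistic spread, and confirm that the orientation matches. All six concentrations will start from the correct orientation and carry that same restraint throughout production.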